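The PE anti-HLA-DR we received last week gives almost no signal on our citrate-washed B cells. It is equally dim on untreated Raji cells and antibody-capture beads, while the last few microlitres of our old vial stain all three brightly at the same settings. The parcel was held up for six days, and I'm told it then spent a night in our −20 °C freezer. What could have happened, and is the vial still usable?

Most likely the night at −20 °C damaged the PE, a large protein fluorophore that tolerates freezing poorly. I would replace the vial, since the damage is irreversible. Dim beads and Raji cells, alongside a bright old vial, rule out your citrate wash and the cytometer.

The possible causes, in order, are:

1. Freezing denatured the PE or aggregated the conjugate. Store the replacement at 2 to 8 °C in the dark, away from the back wall of the fridge.
2. Heat or light damaged it during the delay. Conjugates usually survive several days at room temperature, but a hot depot is harsher. Ask for chilled shipping early in the week.
3. The vial is faulty or more dilute than the old one. Compare the clone, conjugate and concentration on the labels, and request a different lot.

If you want confirmation, stain Raji cells with each antibody, followed by an Alexa Fluor 647 secondary against the host species. A bright secondary with dim PE means the fluorophore has failed, while both being dim suggests damaged or insufficient antibody. Adding more is unlikely to give trustworthy staining.

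Send the supplier your bead comparison, lot number and shipping and storage history, as they may replace it. Meanwhile, borrow anti-HLA-DR in any suitable colour, ideally the same clone, and save any remaining old stock to check the replacement.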